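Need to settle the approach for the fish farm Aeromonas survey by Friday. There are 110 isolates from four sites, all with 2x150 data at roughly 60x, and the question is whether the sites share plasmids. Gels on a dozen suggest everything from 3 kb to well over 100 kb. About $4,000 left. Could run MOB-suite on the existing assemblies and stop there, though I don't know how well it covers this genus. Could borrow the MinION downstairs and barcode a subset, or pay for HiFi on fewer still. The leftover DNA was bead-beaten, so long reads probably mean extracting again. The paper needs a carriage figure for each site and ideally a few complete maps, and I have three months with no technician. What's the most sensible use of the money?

I'd borrow the MinION and sequence about 24 isolates chosen from the Illumina data, then use the closed plasmids as references to score all 110. MOB-suite alone is a useful first pass, but its databases favour Enterobacterales, and fragmented assemblies make sharing of large plasmids hard to demonstrate. HiFi adds little accuracy when you already have short reads for polishing.

Spend the first two weeks running MOB-suite and geNomad and building a chromosomal tree. A standard assembly can occasionally drop a whole plasmid, so run plasmidSPAdes on the reads too, which may recover extra candidates, especially small ones. Choose isolates that cover the candidate plasmid groups, including representatives from each site for anything apparently shared. The tree also helps distinguish a shared plasmid from a shared clone.

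Do extract again, from fresh cultures with minimal passaging, using a gentle genomic kit. Grow at about 28°C, or nearer 20°C for A. salmonicida, whose plasmids can rearrange when warm. Use rapid barcoding on R10.4.1 flow cells without size selection, because ligation preps and standard HiFi libraries underrepresent small plasmids. Run two batches of 12, aiming for at least 40x each, so the second can fill gaps left by the first. Two flow cells, the kit and extractions should cost roughly $2,500 to $3,000, leaving enough for a repeat. Before Friday, get a quote and check that you have GPU access for super-accuracy basecalling.

Assemble with Hybracter, which includes small-plasmid recovery and short-read polishing, and compare the results with your gels. Then map every isolate's reads to each distinct plasmid, including isolates that looked plasmid-free, since assemblies alone can undercount carriage. Start with 90% breadth at 99% identity as the carriage threshold, calibrate it on your closed isolates, and discount matches confined to transposons. Report site carriage with confidence intervals from all 110, since the subset is deliberately biased.

Aim to finish sequencing by week seven. If the MinION or your bench time looks doubtful, outsource Nanopore sequencing with extraction included. At this scale it may cost much the same, so get that quote too.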